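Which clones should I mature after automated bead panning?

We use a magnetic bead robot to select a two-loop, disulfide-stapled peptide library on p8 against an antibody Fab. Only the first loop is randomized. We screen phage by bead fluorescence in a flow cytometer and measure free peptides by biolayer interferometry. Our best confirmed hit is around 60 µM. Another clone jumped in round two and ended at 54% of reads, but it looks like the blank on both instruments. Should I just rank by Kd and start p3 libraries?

Take both clones forward. Your instruments have detection limits just as ELISA and SPR do, and successive rounds of avid capture can enrich a peptide below those limits. Ranking by Kd would exclude it even though it might have the most room to improve. How often that happens is unknown, so check that you aren't chasing a growth advantage.

Titrate its phage and, if you get a signal, challenge it with your confirmed peptide. Competition supports an overlapping site, but a negative is inconclusive. Also make individual NNK substitutions at every non-cysteine position in both loops, pan the mixture for about two rounds, and compare sequences before and after. Give up on the clone if beads lacking Fab yield the same recovery and preferences.

Then fix loop one and fully randomize loop two, which has never had a chance to evolve contacts. Do this on p8, since monovalent display may lose weak binders. Move about ten improved clones to p3, continue maturing those above twice background in a phage ELISA, and measure affinities on several folded synthetic descendants.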